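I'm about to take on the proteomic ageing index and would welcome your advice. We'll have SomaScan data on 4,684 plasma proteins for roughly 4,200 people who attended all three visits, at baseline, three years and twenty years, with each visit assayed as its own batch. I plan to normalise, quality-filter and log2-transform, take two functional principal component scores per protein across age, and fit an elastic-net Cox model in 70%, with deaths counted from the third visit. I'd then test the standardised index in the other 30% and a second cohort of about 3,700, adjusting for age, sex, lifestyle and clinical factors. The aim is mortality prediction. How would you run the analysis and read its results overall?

If this index validated well yet misled, the likeliest hidden cause would be that visit, assay batch and storage time coincide. Technical shifts could then masquerade as ageing trajectories. However, everyone passes through the same three batches, so shared shifts mostly distort the mean curves and add age-related structure, which age adjustment largely absorbs. Creating false prediction would require technical error that tracks later death among people of the same age. That is unlikely unless plates were arranged by health status, and it would also have to recur in the second cohort.

Requiring three visits selects survivors, but counting deaths from the third avoids immortal time bias. It simply limits the conclusions to comparable survivors.

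The plan is therefore sound for prediction. Learn the filtering, components, penalty and standardisation in the 70%, then freeze them for both test sets, confirming that the second cohort has compatible assays and sampling. Report the adjusted hazard ratio per standard deviation, calibration and gain in concordance over third-visit clinical factors. Compare against a model using only third-visit proteins to see whether the history adds anything. Expect some attenuation externally. A replicated gain supports a real mortality predictor, without establishing that its scores measure ageing rate.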